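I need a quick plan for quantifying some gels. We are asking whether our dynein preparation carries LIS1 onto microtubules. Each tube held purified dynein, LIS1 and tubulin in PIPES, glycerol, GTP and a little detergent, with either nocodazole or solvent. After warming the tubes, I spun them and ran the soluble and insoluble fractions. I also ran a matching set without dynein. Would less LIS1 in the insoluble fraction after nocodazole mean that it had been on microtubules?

Most people would first subtract the nocodazole pellet from the solvent pellet, and that is correct here. It becomes misleading in cells extracted on their dish, where the drug can drive dynein and LIS1 onto retained nuclear envelopes and strengthen their bands despite microtubule loss. Your tubes contain only purified proteins, so that destination does not exist.

Verify that pelleted tubulin drops, express pelleted LIS1 as a share of total LIS1, and take the solvent-minus-drug difference as microtubule-dependent. A larger difference with dynein than without it supports recruitment by dynein.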